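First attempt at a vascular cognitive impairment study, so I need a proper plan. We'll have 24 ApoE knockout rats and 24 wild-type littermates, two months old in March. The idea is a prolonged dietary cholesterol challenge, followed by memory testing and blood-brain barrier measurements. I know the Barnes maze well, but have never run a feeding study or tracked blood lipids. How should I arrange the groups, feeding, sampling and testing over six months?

Use four groups of 12, with each genotype on control or Western diet. Balance sex and litter, house in pairs and randomize by cage.

I'd feed about 21% fat and 0.2% cholesterol by weight, without cholate, against a matched purified control. A Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid) can kill knockouts within two weeks, apparently through pulmonary edema, while sparing wild types. Tolerance varies between labs, so pilot even the Western diet. Agree on stopping rules with your vet, including labored breathing or 15% weight loss, though death can come without warning.

- In March, take baseline blood and start four knockouts four weeks early, measuring lipids weekly. If they sicken or lipids keep climbing steeply, use a milder diet or chow, on which they're already hypercholesterolemic.
- Check daily (twice daily in the pilot), and record weight and intake weekly.
- At weeks 2, 4, 8, 16 and 24, collect 200 µL into EDTA after a consistent four to six hour fast. Spin promptly, freeze at minus 80°C and assay cholesterol and triglycerides, diluting knockout plasma as needed.
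- At weeks 20 to 22, run open field and Barnes testing blind. Emphasize errors and search strategy, since weight affects latency.
- At week 24, measure barrier leakage with intravenous sodium fluorescein followed by saline perfusion. Use one hemisphere for fluorescence, normalized to plasma, and the other for IgG and tight junction staining.

Practice the perfusion beforehand, because residual blood mimics leakage, and check tracer recovery in lipemic plasma.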